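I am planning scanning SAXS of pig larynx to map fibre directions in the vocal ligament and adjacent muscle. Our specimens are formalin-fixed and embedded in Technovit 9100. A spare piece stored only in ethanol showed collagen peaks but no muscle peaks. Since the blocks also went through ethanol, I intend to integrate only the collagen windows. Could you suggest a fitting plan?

Keep the full q range, because your blocks may show the reverse. Technovit 9100 can eliminate collagen D-period peaks yet retain myofibril (1,0) and (1,1) peaks at approximately 1.4 times native q. Your ethanol piece cannot predict this, nor can the ligament's strength.

Search summed equatorial sectors near 0.25 and 0.43 nm⁻¹, then fit two broad Gaussians plus background per pixel. Attempt collagen fits only where meridional sums reveal a 64–67 nm repeat. A blank does not mean collagen is missing. Scan one block first, since the scant evidence comes from bovine muscle.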